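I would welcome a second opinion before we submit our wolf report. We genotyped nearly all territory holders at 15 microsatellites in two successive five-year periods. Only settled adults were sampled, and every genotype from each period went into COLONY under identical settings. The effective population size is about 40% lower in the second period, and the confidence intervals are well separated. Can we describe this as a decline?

Yes, you can. A drop of this size can be an artefact when close kin are removed from a near-census over distances wider than a territory. You analysed every genotype, however, so no exclusion distance exists to have caused it. Your settled adults also include no undispersed pups that would call for thinning.

Go ahead with the ordinary comparison. Present both estimates with their confidence intervals and sample sizes, state the mating system you assumed, and report that effective size declined. Add the pack counts for demographic context.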